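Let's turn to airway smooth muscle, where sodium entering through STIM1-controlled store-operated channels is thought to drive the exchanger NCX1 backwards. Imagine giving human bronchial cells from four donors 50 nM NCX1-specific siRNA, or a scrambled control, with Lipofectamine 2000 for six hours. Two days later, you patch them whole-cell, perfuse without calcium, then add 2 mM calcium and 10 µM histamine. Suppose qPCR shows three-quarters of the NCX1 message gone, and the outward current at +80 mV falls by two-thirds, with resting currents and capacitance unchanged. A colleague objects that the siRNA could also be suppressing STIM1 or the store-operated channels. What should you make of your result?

The objection has a logical basis, because less STIM1 would mean less sodium entry and so less reverse exchange, even with NCX1 intact. Its likelihood depends on what the cell actually experiences. For six hours it takes up lipid and RNA, and it then has two days to recover while NCX1 message is destroyed and existing protein turns over. Control cells undergo the same transfection, and unchanged capacitance and resting currents argue against general damage.

For off-target silencing to explain the result, the siRNA would have to suppress STIM1 or its channels enough to remove most of the current. Partial sequence matches can occur at 50 nM, and a scrambled control does not exclude them, but they usually cause modest changes, and nothing suggests a match to these particular genes. Meanwhile, the intended target has demonstrably lost three-quarters of its message, which readily accounts for a two-thirds fall in current.

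During recording, the cell is dialysed by the pipette and loses some stored calcium in the calcium-free bath. Histamine then releases more, promoting sodium entry, while the restored external calcium allows exchange. At +80 mV, three sodium ions leave for each calcium ion entering, giving outward current, so the cell is measured in the intended state. The incoming calcium could also recruit some potassium or chloride current, depending on the solutions, but that would affect the exact share carried by the exchanger without removing the dependence on NCX1.

The result is therefore good evidence that most of the evoked outward current depends on NCX1, consistent with reverse-mode exchange. The colleague's alternative is possible but unlikely, and a second, independent siRNA or a STIM1 blot would address it cheaply. This experiment does not itself test whether STIM1-controlled sodium entry drives the exchanger.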